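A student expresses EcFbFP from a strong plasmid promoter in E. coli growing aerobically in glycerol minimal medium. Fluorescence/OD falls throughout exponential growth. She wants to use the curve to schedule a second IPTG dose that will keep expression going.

**1. Does the curve justify another dose?**

No. Under these conditions, EcFbFP fluorescence/OD can fall despite steady promoter activity. Degradation contributes, and flavin shortage is a possible but unproven cause.

**2. What should she measure first?**

She should switch to iLOV and run a YFP benchmark with the same promoter, vector, host and aerated medium, comparing background-subtracted fluorescence/OD during exponential growth.

**3. When is redosing worth testing?**

It is worth testing if YFP also declines. If both replacements stay flat, she has no evidence of a shutdown to correct.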